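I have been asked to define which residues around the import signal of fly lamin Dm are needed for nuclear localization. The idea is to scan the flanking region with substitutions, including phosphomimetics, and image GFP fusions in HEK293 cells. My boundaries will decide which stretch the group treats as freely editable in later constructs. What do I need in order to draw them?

My boundaries will rest on the negatives, so those have to be sound. If I accept any mutant with a rim, I may draw the region too narrowly. There is a phosphomimetic next to this very signal that stays mainly nuclear in human cells while its CaaX farnesylation motif works. With the motif disabled it is mostly cytoplasmic, whereas wild type still gets in.

So I need the whole scan and wild type in both forms, all in HEK293. That doubles my cloning. I will count about 200 cells per construct at 24 and 48 h, noting rims and calling each cell nuclear or cytoplasmic if at least 75% of its signal is there, or else mixed. Losing CaaX weakens rims anyway, so I must pair each mutant with its own wild type at similar brightness.

Where the gap opens only, or much more widely, without CaaX, I will report masking and retain both forms. I will describe those residues as affecting nuclear accumulation, since this cannot distinguish import from retention. I will offer a position for editing only if its substitutions look like wild type both ways.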